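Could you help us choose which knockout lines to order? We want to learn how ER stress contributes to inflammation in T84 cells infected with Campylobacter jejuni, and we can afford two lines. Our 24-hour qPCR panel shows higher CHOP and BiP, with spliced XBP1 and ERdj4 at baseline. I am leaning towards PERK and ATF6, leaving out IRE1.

Hold the order until you have measured IRE1 phosphorylation. Infection can lower RTCB, the ligase that completes XBP1 splicing, so your panel could overlook IRE1 that is signalling to JNK.

Harvest at 1, 4, 8 and 24 hours into phosphatase inhibitors. Express phospho-Ser724/total IRE1 as a fold change over each matching mock, and probe RTCB and phospho/total JNK. If phosphorylation climbs reproducibly, keep IRE1 as a candidate whatever splicing does, especially if independent IRE1 siRNAs remove the band and blunt JNK activation. Findings differ among laboratories, so verify this in T84 before spending.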